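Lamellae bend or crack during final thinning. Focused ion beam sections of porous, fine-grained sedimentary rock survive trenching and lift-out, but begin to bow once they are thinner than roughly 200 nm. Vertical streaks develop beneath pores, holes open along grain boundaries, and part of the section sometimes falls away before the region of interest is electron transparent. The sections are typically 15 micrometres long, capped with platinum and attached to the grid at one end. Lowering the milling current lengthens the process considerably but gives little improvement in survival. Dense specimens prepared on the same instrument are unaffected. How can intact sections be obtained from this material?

The pores probably cause both the streaks (curtaining) and the weakness, so fill them and support the section better.

1. Vacuum impregnate the dry rock with low-viscosity epoxy, cure fully and repolish.
2. Deposit an even 2 to 3 µm cap, shorten the section to about 10 µm and weld both ends into a grid slot.
3. Thin only a 3 to 5 µm window, leaving the sides and base 1 µm thick.
4. Alternate faces at 30 kV and 50 to 100 pA. Switch to 5 kV near 250 nm and finish at 2 kV, stopping around 100 nm.

If bowing starts, cut a relief slit beside the window. If epoxy would compromise carbon analysis or cannot penetrate, use narrower windows and accept about 150 nm.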